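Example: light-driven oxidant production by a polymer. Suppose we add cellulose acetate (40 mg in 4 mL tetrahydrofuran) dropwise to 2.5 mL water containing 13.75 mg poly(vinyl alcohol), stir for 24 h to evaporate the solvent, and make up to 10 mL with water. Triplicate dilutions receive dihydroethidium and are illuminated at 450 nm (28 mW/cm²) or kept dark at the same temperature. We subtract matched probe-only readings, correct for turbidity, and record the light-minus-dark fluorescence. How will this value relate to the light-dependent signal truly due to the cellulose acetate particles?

Dihydroethidium fluoresces once oxidised, so the light-minus-dark value reports photochemistry from anything in the suspension that absorbs the illumination. Poly(vinyl alcohol) remains as the stabiliser, at about 1.4 mg/mL before dilution beside 4 mg/mL cellulose acetate, so could it be responsible? It would need to absorb at 450 nm and pass that energy or an electron onward. However, it is a saturated polymer whose trace carbonyl groups absorb in the ultraviolet, so its contribution at this dilution should be negligible. Probe photo-oxidation, dark oxidation and turbidity are already accounted for. The recorded value should therefore match the light-dependent signal due to the cellulose acetate particles, within replicate error.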